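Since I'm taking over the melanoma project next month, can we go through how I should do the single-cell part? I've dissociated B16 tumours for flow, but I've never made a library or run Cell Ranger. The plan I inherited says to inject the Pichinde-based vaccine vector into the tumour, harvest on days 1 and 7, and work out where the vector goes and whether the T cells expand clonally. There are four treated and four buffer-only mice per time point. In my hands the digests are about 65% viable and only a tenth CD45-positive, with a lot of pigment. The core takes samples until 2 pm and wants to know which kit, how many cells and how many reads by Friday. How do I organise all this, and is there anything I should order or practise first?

I'd use 10x GEM-X 5′ with mouse TCR and hashtag libraries, on sorted live cells. Ask for eight lanes, four per harvest, targeting 20,000 cells each, with 30,000 read pairs per cell for expression, 5,000 for TCR and 2,000 for hashtags.

On both days, hashtag each mouse's CD45-positive cells and run two pools, each containing two treated and two control mice. On day 1, use the other two lanes for CD45-negative cells, one per group, since B16 has little MHC I and labels poorly with standard hashtags. On day 7, use them for hashed, sorted T cells, which would otherwise be too scarce. Compare clone sizes between groups with mice as replicates, since each animal has its own repertoire.

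For vector tracking, start with the standard oligo-dT primer, which captures Pichinde RNA even though it lacks poly(A) tails. The core can run Cell Ranger multi, but needs the vector's NP, GP, L, Z and transgene sequences added to the mouse reference. Sensitivity in tumours is uncertain, especially if your vector doesn't replicate, so pilot one injected tumour first and save sorted fractions for RT-qPCR. If the vector carries a fluorescent reporter, check by flow too. Consider vector-specific primers only if these show infection that sequencing misses. Set your positive threshold against buffer-only mice and empty droplets, and treat negative cells as undetected rather than uninfected.

Order the kits, TotalSeq-C hashtags, Fc block, viability dye and CD45 beads now, book the sorter, and confirm biosafety approval. Then rehearse twice on spare tumours, aiming for over 85% viability after sorting and checking cDNA yield once, as melanin inhibits reverse transcription and PCR. Bead enrichment helps if sorting is slow. If you can't make the deadline, split each harvest into staggered cohorts containing both groups.

On the day, start at 7 am with a helper, digest for about 30 minutes, and keep everything cold afterwards. Stain by 10, sort by 11 and deliver by 1, at roughly 1,300 cells per microlitre in PBS with 0.04% BSA. Record tumour weights and CD45 percentages before enrichment, because sequencing won't recover total infiltration.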